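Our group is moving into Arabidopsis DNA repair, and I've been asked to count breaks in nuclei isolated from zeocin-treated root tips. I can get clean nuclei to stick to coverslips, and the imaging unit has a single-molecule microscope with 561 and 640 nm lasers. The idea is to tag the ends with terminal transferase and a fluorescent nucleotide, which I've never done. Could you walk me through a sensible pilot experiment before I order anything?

I'd start with TdT and BrdUTP, detected with an Alexa Fluor 647 antibody. Bromo nucleotides incorporate more efficiently than dye conjugates, and this dye blinks reliably at 640 nm.

1. Prepare untreated and zeocin-treated roots, trying 100 µg/ml for two hours. Fix in 4% formaldehyde for 20 minutes before chopping, since isolation itself breaks DNA.
2. Attach nuclei to #1.5H coverslips and permeabilize with 0.2% Triton for ten minutes. Avoid drying, heat and acid.
3. Include a no-TdT control and a DNase I control (about 1 U/ml, ten minutes).
4. Label for an hour at 37°C in a humid chamber, using a BrdUTP TUNEL kit's mix.
5. Wash, block in 3% BSA, stain and postfix.
6. Check by widefield first, then collect about 20,000 frames at 20 ms in glucose oxidase/catalase buffer with 50 mM MEA, aiming for 20 nuclei per condition.

If you prefer a fluorescent nucleotide such as AF568-dUTP, ordinary TUNEL conditions can miss breaks, probably because natural dNTPs are added faster and leave some tails dark. Start with 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37°C, then vary time and dNTPs to find where background-subtracted counts plateau in your nuclei.

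Zeocin leaves many blocked 3′ phosphoglycolate ends that TdT cannot extend, so compare coverslips with and without endonuclease IV pretreatment. Report clusters per nuclear area, since ploidy varies, and treat them as relative damage because TdT also labels nicks.

Proceed if DNase is bright, no-TdT is nearly blank and zeocin exceeds untreated. If antibody background is troublesome, try EdUTP with click detection. A comet assay can independently confirm that the treatment worked.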